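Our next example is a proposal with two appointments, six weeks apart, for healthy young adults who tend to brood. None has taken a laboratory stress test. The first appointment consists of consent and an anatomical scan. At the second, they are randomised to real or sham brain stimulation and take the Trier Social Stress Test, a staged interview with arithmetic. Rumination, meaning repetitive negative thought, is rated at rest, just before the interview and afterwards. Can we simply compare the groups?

Two appointments might give you pause. When healthy young ruminators take this test twice, six weeks apart, reliable rumination increases dwindle from about four people in ten to almost nobody, measured from a rest before control tasks and stimulation.

But look at what fills our first appointment: paperwork and a scan. These volunteers face the panel only once, and they are already in parallel groups. Nothing here depends on a second response. So yes, go ahead. Compare post-stress rumination between the randomised groups, adjusting as usual for the pretreatment score.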